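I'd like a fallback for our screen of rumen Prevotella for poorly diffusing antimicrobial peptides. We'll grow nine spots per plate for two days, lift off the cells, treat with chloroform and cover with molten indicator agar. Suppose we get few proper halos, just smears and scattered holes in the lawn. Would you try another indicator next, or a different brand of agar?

Before changing either, consider that you will be wetting something that may have little grip on its support. Such material can come loose, and the resulting picture is easily misread. Sections of aerogel implants slip off microscope slides during staining, possibly through poor contact, leaving gaps that suggest the body dissolved the implant.

Your peptide may lie just as loosely when the overlay arrives. If so, discarding messy plates would mean discarding producers.

Smears and holes can be true inhibition. Some Bacteroides peptides cause them far from the producing spot, probably by riding along with the molten agar, so the nearest isolate needn't be responsible. That is unconfirmed for your Prevotella. Keep the indicator and retest every isolate from an affected plate singly, marking its footprint and pouring duplicates from opposite sides. Include plates without producers. If those have similar holes, troubleshoot the overlay. If they are intact, keep every isolate that inhibits repeatedly, however untidily.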